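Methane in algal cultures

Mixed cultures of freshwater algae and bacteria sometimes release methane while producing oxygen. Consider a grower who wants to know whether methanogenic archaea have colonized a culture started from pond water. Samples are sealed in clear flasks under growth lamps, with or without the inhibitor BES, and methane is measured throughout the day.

These rates alone cannot settle the question. In oxygenated lake water, BES can raise methane production many-fold without detectable methanogen activity. Whether a given culture responds similarly is uncertain, so test for increases as well as decreases. The control rate minus the BES rate equals methanogenesis suppressed minus other production stimulated. A zero difference could therefore hide active, fully inhibited methanogens.

Measure genes and transcripts of the methanogen marker mcrA in untreated flasks before and after incubation. Expression indicates activity, while absence at adequate detection limits supports a minor role. Without such evidence, report only the net BES effect.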